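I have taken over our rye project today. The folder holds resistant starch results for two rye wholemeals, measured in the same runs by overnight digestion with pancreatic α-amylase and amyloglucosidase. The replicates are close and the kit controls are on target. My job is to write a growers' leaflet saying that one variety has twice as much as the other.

I should repeat the pair side by side with a second α-amylase lot, changing nothing else, before writing "twice". In wheat wholemeal, the lot alone can double a reading while kit controls and purified starch hold steady. Flours shift unequally, so sharing a run does not protect their ratio. The evidence is slim and I have none for rye, which is why I need my own check. If the ratios disagree, I will give each with its lot number, and the leaflet will claim only what both support.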